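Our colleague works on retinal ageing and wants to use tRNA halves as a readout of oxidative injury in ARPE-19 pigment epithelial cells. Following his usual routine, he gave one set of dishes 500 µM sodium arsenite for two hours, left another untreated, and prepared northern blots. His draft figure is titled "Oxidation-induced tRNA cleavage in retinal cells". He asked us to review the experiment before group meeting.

The design cannot support that title, however clean the blots are. In U2OS cells, arsenite still releases RNases from their inhibitor RNH1 and still produces halves when the antioxidant N-acetylcysteine (NAC) is present. Some redox contribution remains possible, but arsenite bands do not demonstrate one.

Our main request is that he switch to menadione, whose effect NAC abolishes. Besides releasing RNases, it oxidatively inhibits RTCB, the ligase that likely closes nicked tRNAs. Arsenite lacks that second action. Peroxide has only that action and yields few halves, if any.

This picture comes from one line at single doses, and evidence elsewhere is inconsistent, so he should test it in ARPE-19 as follows.

1. Start from the U2OS condition of 100 µM menadione for 2 hours, and titrate both dose and duration against the readouts below.
2. Include vehicle, 5 mM NAC, and menadione with NAC. Look for loss of the induced halves, then confirm with a non-thiol antioxidant, because NAC can react directly with the drug.
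3. Blot for the 5′ halves of initiator tRNA-Met and tRNA-Gly-GCC.
4. Track RTCB inhibition through unjoined precursor tRNA-Tyr fragments, sampling from 15 minutes onward. Fragments alone suggest that RNH1 still holds the RNases. Modest halves alone suggest that the ligase is still working.
5. Test release by expressing angiogenin with a C-terminal His tag for 48 hours before stress. Immunoprecipitate the tag from cytoplasmic lysate, blot for both proteins, and look for a lower ratio of RNH1 to angiogenin.
6. Separate the two events using 500 µM arsenite, 1 mM hydrogen peroxide, and the pair together. The pair should outproduce either agent.

He can keep his title if menadione induces halves and both antioxidants prevent them. Naming angiogenin as the responsible enzyme would also require a knockdown or knockout, since related RNases make halves too.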